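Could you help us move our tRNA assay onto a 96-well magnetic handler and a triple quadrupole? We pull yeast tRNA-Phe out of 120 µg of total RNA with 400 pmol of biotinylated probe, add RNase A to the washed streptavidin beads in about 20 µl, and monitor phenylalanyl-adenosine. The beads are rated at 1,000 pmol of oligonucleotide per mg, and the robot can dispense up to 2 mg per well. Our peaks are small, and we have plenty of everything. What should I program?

Program 0.5 mg of beads per well and raise the RNA to 250 µg. The bead figure is 1.25 × probe ÷ rated capacity, or 1.25 × 400 ÷ 1,000.

Dispensing the maximum would probably shrink your peaks. Once the probe is bound, further beads capture almost nothing, yet the product must still get out of a bigger pellet in only 20 µl. Twice the necessary mass can cost more than half the signal, possibly through poorer digestion. That loss precedes injection, so a triple quadrupole suffers it too. Extra RNA supplies more target and is a better bet than extra probe.

The evidence covers few conditions, so use your first plate to check. Divide one RNA preparation among triplicate wells containing 0.25, 0.5 and 1 mg of beads. Spike a fixed aliquot of each quenched supernatant with the same amount of internal standard. Divide the summed 2′ and 3′ peak areas by the standard's area, then multiply by total supernatant volume over aliquot volume. Lock in the lowest mass giving nearly full signal, and hold RNA input constant across plates.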